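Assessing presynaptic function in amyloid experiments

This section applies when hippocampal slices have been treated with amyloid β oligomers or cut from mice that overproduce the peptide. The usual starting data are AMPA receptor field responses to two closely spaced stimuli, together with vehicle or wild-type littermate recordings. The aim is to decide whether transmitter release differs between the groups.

The receptors reporting release here may themselves be affected by amyloid. Their desensitization at rest could conceal increased release, so equal paired-pulse ratios do not establish equal release.

1. Image FM1-43 unloading or pHluorin responses in each group. These readouts are independent of the receptors and take priority in a conflict.
2. Allow for either direction. Low oligomer doses can enhance release, higher ones can suppress it, and mouse models differ.
3. For corroboration, put both groups in 100 µM cyclothiazide with matched solvent and timing, because it blocks desensitization. Wait at least 10 minutes, checking for population spikes as responses grow.
4. Run time-matched slices without the drug. The concealment hypothesis is unreplicated and labs report conflicting cyclothiazide effects, so we must measure ours.
5. Record pairs at 25 and 50 ms, where differences show best. For acute treatment, repeat 30 minutes after adding oligomers or vehicle.
6. Compare mean second slope divided by mean first slope across groups. Inspect the first response too, since its growth alongside a lower ratio supports increased release.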